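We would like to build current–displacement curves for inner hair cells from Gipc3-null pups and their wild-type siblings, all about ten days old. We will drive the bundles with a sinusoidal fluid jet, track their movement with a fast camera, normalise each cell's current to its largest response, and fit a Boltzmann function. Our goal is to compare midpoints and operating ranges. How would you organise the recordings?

Most people would take the largest sinusoidal response as 100%. In these mutants that value looks normal, yet the cells give more after an excitatory offset step. Normalising to it can therefore distort both midpoint and range. Pushing the jet harder risks parting the rows and losing current.

Set a drive that flattens the peaks if it can do so safely. In both genotypes, run a burst, a step toward the tallest row, and a matching burst, filming throughout. Try enlarging the step gradually until the second response plateaus. Add pairs without a step, bracket the series with a small stimulus to detect lasting change, and omit anything recorded after rows part.

Plot each burst's current in picoamperes against measured displacement, including any offset. Keep the two curves separate, since the step could itself alter adaptation or mechanics. Give both peak currents and their second-to-first ratio, with unflattened peaks marked as lower bounds. Wherever the step adds current, report the first curve's midpoint and range as apparent values, and do not label its top as full activation.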